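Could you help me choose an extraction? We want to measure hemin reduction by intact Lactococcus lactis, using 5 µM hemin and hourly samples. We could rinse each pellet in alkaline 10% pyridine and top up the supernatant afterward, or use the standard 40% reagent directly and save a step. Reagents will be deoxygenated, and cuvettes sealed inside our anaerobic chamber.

Most people would ask about reoxidation by air, but your chamber and sealed cuvettes cover that. What separates your options is how harshly they treat the cells. Once an exposure exceeds what cells can bear, their breakdown can masquerade as a specific response. Plant embryos put straight onto a hormone synthesis inhibitor can die, for unknown reasons, and so appear to have a developmental block.

For you, the risk is that solvent damage would appear as reducing activity. Yeast in 40% pyridine show a growing ferrous signal, probably from lysis, whereas 10–20% gives fairly constant readings even with NaOH. Bacteria may differ, but I suspect the shortcut would overstate your result.

I'd take the first route. Use 10% pyridine in 0.2 M NaOH for 1–2 minutes, pellet immediately, and bring only the supernatant to 20%. Before committing, extract matched pellets at 10%, 20% and 40%, and scan each repeatedly over 15 minutes. Continuing leakage should show as a rise at 557 nm. Adopt the weakest extractant that reads steadily and recovers enough heme, as judged after dithionite.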